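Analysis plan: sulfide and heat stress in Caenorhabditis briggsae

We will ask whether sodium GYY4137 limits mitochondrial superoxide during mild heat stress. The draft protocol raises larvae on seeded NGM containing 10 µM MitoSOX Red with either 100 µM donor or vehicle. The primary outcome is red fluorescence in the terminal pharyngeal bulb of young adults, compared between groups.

We will separate treatment from staining, washing animals before moving them to donor-free dye plates. GYY4137 can quench MitoSOX in shared agar, so the draft protocol could mistake probe loss for protection. Because evidence is sparse and the workaround unvalidated, we will pilot it and first test compatibility without animals, both on plates and in buffer containing a superoxide source. Retained signal equals (dye with donor − donor alone) / (dye with vehicle − vehicle alone). If it falls below one beyond replicate variation, no co-exposure data will enter the analysis.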